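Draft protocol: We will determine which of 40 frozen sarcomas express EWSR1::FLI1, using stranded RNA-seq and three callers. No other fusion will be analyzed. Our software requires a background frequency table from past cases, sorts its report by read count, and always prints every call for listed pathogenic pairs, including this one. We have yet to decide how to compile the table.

Comments: Fixation damage would ordinarily be a concern, but this tissue is frozen. The table, however, will summarize several sources, and the easy way to combine them lets the least reliable inflate the totals. In fusion discovery, one caller can thereby get a real driver discarded as common, which is why agreement should be assessed before frequency.

That loss requires the frequency to control whether the pair is reported. Here, every EWSR1::FLI1 call is printed regardless. Its frequency may well be inflated, and unlisted fusions may vanish, but neither can change your answer. The simple table will do:

1. Harmonize gene names and pool the past calls.
2. Calculate the fraction of patients with each pair, and load that table.
3. Run the 40 samples and review the EWSR1::FLI1 calls and their supporting reads as usual.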